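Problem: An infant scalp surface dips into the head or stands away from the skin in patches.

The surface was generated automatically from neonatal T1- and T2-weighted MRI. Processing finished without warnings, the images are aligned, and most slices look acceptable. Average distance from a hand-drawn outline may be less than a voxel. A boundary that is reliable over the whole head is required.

Rebuild the surface by automatically thresholding the T1, and remove T2 from any Betsurf run used for comparison.

In neonates, supplying T2 can almost double Betsurf's mean error and raise its 95th percentile two- to threefold. Expect this anywhere from 32 to 44 weeks postmenstrual age. Poor scalp contrast on T2 is a plausible but unconfirmed cause. Removing T2 may still leave isolated centimetre-sized faults, whereas thresholding usually gives a similar mean with far milder worst cases.

1. Inspect the source images. Reject those with scalp outside the field of view or an outline deformed by movement or swelling. Cropping alone may cost half of a collection acquired for the brain.
2. For every candidate T1 threshold, compute w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels below and above it, and m0 and m1 are their mean intensities. Apply the highest-scoring threshold.
3. Fill the resulting mask in all three planes and extract a border one voxel thick. If you need a combined skull and scalp layer, subtract the brain and cerebrospinal fluid mask from the filled head.
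4. Outline roughly three infants manually at each of four ages. Ask other raters to redo a couple, which shows how much disagreement is unavoidable.
5. Find nearest-boundary distances from manual to automatic surfaces and back. Plot the mean, 95th percentile and maximum for each infant against age, since a small mean conceals bad patches.
6. Where means are comparable, keep the method with the smallest tail errors. Restore T2 only if it measurably improves your surfaces.
7. Compare model circumferences with tape values throughout the cohort. A correlation around 0.9 is attainable, but check for a consistent offset as well.

These error sizes are approximate, because support is limited and references drawn on T1 may favour T1 methods. T2 may remain useful for older subjects, the inner skull, or dividing skull from scalp.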